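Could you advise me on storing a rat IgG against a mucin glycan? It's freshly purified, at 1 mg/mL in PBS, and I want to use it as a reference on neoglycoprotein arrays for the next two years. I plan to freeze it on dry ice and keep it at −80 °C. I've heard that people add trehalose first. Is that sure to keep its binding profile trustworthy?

No. Trehalose reduces the false, selective-looking signals that IgG can gain with each freeze–thaw in plain PBS, but protection over years is not established.

Array an unfrozen portion now as your baseline, since a normal size-exclusion trace can miss the damage. Before freezing, mix one volume of 1 M trehalose with four of antibody, giving 0.2 M trehalose and 0.8 mg/mL IgG. Store single-use aliquots. Periodically array one at the baseline concentration, watching artifact-prone spots such as dinitrophenylated albumin. If new signals emerge, replace it with fresh antibody and try 1% bovine serum albumin instead.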